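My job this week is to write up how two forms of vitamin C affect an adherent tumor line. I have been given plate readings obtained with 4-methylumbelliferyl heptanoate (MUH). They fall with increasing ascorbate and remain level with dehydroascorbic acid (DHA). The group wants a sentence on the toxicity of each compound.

The level curve is the one I need to check. MUH measures esterase activity, and in some glioblastoma cells it can overlook a substantial DHA effect while reporting ascorbate correctly. Whether that happens in our line needs measuring.

I will repeat the MUH reading, immediately wash and fix those wells, stain their protein with sulforhodamine B, and count cells in parallel wells. If protein and counts both drop, I will call DHA active on that basis. Until then, my sentence is that MUH detected no change but may have missed an effect.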